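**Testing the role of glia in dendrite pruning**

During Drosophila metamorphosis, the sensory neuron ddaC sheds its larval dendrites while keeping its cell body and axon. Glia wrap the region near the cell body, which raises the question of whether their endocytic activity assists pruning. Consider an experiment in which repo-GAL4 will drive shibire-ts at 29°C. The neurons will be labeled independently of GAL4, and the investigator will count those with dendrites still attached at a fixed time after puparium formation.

Cross the driver to the background strain on the same day that you set up the experimental cross. Its progeny show how much pruning fails without shibire.

The reason comes from the neuromuscular junction. At muscle 4, pupae heterozygous for repo-GAL4 retain half or more of their junctions after 7 h at 29°C, although pupae with only UAS-shibire-ts are close to normal. There, the driver can account for most of what appears to be a response to blocking glia. The effect is established for that junction, and whether it extends to dendrites has to be measured. An undriven UAS control cannot supply the answer, because it lacks the driver.

Raise three genotypes together at 18°C: driver with shibire, driver alone, and UAS-shibire-ts alone. Use one background strain for both controls and the same neuronal label throughout. Shift white pupae to 29°C, and at the chosen time score several animals per genotype without knowing which is which.

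Read the controls before the experimental group. When both prune well, the driver is suitable for this assay. When both prune poorly, reexamine staging and scoring. When the driver control is clearly worse, it has a baseline of its own, of undetermined cause, and shibire's share is experimental arrest minus that baseline. Complete arrest above a high baseline leaves the size of any glial contribution hidden.

If the baseline crowds the top of the scale, collect a time series through head eversion and on to your scoring time, recording gas bubble formation and head eversion. Where matching developmental stages removes the driver's excess, analyze all three genotypes by stage. Where it does not, backcrossing or changing glial drivers is worth attempting, but neither is known to work, so each calls for a fresh baseline.

Present both controls, and judge the pruning defect against the animals that carry the driver alone.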